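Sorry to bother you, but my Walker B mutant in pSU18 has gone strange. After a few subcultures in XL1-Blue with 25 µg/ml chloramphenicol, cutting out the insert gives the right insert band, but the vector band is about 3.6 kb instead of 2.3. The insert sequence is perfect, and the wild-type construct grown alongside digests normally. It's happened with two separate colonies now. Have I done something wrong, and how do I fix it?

You've probably done nothing wrong. An extra 1.3 kb strongly suggests IS10, which can jump from the Tn10 on XL1-Blue's F′. In pSU vectors with a burdensome insert, as your mutant may be, even 25 µg/ml chloramphenicol can select for IS10 just upstream of cat, probably because its outward-facing promoters boost resistance.

Confirm this by whole-plasmid sequencing, looking about 50 bp before the cat start codon. Treat results from these cultures cautiously.

Retransform an early, correctly digesting prep, or reclone the insert into fresh vector. Use about 10 µg/ml chloramphenicol in plates and broth, checking that it stops untransformed cells. Grow in a lacIq strain at 30 °C with 0.5% glucose and no IPTG. A verified IS10-free host is best, as even JM109 can carry it. Pick small colonies too, digest them, since insertion can still occur, and freeze stocks from the first culture. Use fresh transformants for experiments, and if it still rearranges, move to a tighter promoter such as pBAD.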